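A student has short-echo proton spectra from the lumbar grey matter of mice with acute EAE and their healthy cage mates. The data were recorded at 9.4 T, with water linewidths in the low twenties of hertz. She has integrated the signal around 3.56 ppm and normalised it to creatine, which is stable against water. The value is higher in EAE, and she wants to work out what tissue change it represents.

Overlapping signals add. Glycine and myo-inositol sit about 15 Hz apart, within one linewidth, so the area change is ΔA = aΔG + bΔI, where G and I are their concentrations and a and b their responses. One equation cannot determine two unknowns. Reading ΔA as myo-inositol assumes constant glycine, yet glycine appears dominant here and is the more plausible contributor.

She must therefore fit both sequence-matched shapes, extending to 4.2 ppm for myo-inositol's 4.06 ppm signal. Myo-inositol remains undetermined if its Cramér-Rao bounds mostly exceed about 15%. Establishing gliosis requires independent evidence, such as histology.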